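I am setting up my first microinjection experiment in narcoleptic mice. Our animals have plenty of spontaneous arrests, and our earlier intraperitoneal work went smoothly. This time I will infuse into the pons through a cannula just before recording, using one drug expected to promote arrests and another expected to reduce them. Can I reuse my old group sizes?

Recalculate them around a vehicle rate close to zero. Arrests persist after intraperitoneal saline, but pontine cannulation with a fresh infusion can cut them roughly twentyfold, to fewer than one in three hours.

Take 5% of your unoperated count as the control rate, with 2% and 10% as alternatives. This is only a lightly supported starting value, so measure it in a few implanted mice given vehicle. Your promoting drug may be detectable if its effect is large. Postpone the other until you can keep control counts high enough to show a fall.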